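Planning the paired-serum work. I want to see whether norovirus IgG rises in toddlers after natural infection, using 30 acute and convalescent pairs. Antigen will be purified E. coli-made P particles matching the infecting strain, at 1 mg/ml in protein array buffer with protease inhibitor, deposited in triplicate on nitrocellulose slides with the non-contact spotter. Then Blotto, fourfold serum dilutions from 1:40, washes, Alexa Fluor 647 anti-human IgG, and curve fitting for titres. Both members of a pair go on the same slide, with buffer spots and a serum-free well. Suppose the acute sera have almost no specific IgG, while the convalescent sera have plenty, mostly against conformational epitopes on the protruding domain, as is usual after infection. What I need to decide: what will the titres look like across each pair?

Titres should rise clearly from the acute to the convalescent sample in essentially every pair. Acute sera will sit at or near background at 1:40 and will mostly be recorded as below 40. Convalescent sera should give strong signals that fall away over several dilutions, with titres roughly in the hundreds to thousands or higher, depending on the child. That is comfortably beyond the usual fourfold criterion for a response.

The antigen suits these antibodies. P particles are assemblies of the protruding domain, which folds and dimerises properly when made in E. coli and presents the surface that most of this IgG recognises. Matching the infecting strain removes antigenic mismatch as a reason for missing a response.

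Because the epitopes are conformational, could binding to nitrocellulose unfold the particles enough to hide them? It would have to destroy most of the epitopes in each spot, and nothing here is that harsh. The loss of such epitopes on a Western blot comes mainly from SDS, heat and reducing agent, whereas this is native protein deposited gently in a stabilising buffer, much like a native dot blot. Some molecules will be distorted or face the membrane, but at 1 mg/ml plenty will remain intact and accessible. Polyclonal sera recognise many sites, and both members of a pair see the same printed antigen. A partial loss might dim the spots somewhat, but it would not erase the difference between almost no antibody and plenty.

I will go ahead as planned, subtracting buffer-spot background, averaging the triplicates and fitting all curves with the same titre definition. Where the acute titre is below 40, I will report the rise as a minimum, so that a convalescent titre of 2,560 counts as more than 64-fold. Any serum still above the endpoint at the last dilution will be diluted further.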